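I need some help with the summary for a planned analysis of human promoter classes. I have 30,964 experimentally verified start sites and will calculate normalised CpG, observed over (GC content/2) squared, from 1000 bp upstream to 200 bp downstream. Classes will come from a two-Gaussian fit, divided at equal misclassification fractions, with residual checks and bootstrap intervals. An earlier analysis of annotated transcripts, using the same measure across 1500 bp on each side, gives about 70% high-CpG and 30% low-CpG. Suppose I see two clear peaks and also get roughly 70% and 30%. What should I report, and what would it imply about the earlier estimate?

My first question is whether the two windows make the percentages comparable. CpG enrichment is concentrated near the start site, so 1,200 bp generally includes less depleted flanking sequence than 3,000 bp, although stopping at +200 loses some downstream island. Scores will shift, but the boundary is refitted and moves with the peaks. Changing the split by five points would take a net transfer of about 1,500 promoters. With two clear peaks, I'd expect switching mainly among the minority near the valley, so window choice might move a few points but is unlikely to manufacture the agreement.

I also wonder about independence. The two collections probably share many genes, and verified start sites may favour well-expressed ones. That limits how far I'd extend the figure to rarely expressed promoters, but it doesn't undermine the useful test here, which is whether the pattern survives better start-site positions.

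I would report that normalised CpG from −1000 to +200 around 30,964 verified start sites is bimodal, with about 70% high-CpG and 30% low-CpG promoters. Alongside that I'd give the fitted means, widths and weights, the cutoff, the estimated misclassification and the bootstrap intervals. I'd say that this corroborates the earlier estimate, and indicates that it was not mainly a product of imprecise annotation or the wider window. The agreement concerns overall proportions, so I wouldn't claim that every promoter receives the same label in both analyses.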